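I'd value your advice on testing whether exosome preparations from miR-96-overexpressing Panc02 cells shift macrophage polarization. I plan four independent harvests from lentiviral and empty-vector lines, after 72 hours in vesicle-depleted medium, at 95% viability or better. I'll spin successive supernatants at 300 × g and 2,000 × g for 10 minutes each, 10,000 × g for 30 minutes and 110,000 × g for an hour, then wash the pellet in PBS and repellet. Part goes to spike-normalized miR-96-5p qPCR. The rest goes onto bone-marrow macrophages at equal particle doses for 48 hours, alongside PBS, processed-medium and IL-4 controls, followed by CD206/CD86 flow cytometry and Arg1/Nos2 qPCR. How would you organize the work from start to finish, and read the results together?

The macrophage markers respond to anything active in the pellet, so the first question is what accompanies the vesicles. Cell fragments could alter polarization and carry miR-96. To explain a difference between lines, however, they would have to survive clearing in quantity and differ consistently between preparations. With at least 95% viability, three clearing spins and an identically processed empty-vector line, that is unlikely. Residual medium components are covered by the processed-medium control.

The miRNA assay responds to miR-96-5p anywhere in the pellet. Enrichment therefore does not prove that it causes the response, since overexpression could change other cargo. This limits the mechanistic claim but leaves the comparison of preparations intact. If overexpression made no functional difference, both preparations would give similar macrophage profiles, even if both differed from PBS.

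The plan can proceed as written. Confirm overexpression in the established lines, harvest them in parallel, isolate and count particles, and check size and vesicle markers. Add the spike to lysed, equal-particle aliquots before RNA extraction, then dose macrophages alongside all controls and collect flow and RNA samples at 48 hours. Check first that IL-4 induces CD206 and Arg1 and that processed medium resembles PBS, then compare miR-96 with empty vector within each harvest. Enriched miR-96-5p with higher CD206 and Arg1, and flat or lower CD86 and Nos2, supports an M2-like shift caused by the preparations. The reverse marker pattern suggests an M1-like shift, increases in both sets indicate mixed activation, and enrichment alone means altered cargo without detectable polarization.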